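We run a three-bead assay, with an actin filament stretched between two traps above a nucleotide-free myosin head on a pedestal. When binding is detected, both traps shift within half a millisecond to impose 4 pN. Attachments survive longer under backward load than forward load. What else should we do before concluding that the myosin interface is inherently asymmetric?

Find out whether the difference survives gradual loading. Two bonds held at 4 pN need not behave alike if one was jerked there, and that history could create your asymmetry. The warning comes from one dynein construct, so myosin needs its own comparison.

Keep both traps still and drive the pedestal each way to load initially relaxed attachments at roughly 5 pN/s. Convert ruptures into detachment rates by multiplying their force density by the observed loading rate and dividing by the fraction remaining attached. For each direction, compare with your existing rates at 4 pN. If they conflict, report that the result depends on the loading protocol.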